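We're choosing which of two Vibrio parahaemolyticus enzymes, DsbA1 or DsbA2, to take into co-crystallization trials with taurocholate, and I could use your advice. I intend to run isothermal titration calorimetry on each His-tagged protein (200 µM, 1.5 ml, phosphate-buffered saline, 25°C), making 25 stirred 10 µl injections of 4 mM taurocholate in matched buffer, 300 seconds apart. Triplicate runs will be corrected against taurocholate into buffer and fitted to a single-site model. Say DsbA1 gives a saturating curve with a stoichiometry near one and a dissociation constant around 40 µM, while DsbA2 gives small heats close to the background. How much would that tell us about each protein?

With 200 µM protein and a dissociation constant near 40 µM, the c value is about 5, and you finish at roughly three taurocholates per protein. That is enough for a reasonable fit.

Taurocholate is a detergent, so could this be general stickiness? It reaches only about 0.6 mM in the cell, well below its critical micelle concentration of several millimolar, and your buffer titration corrects for dilution and any micelle breakup. Nonspecific adsorption would usually give weak, drawn-out heats without saturating at one per protein. It should also appear with DsbA2, a related protein carrying the same tag. Stickiness is therefore a poor explanation.

You could conclude that DsbA1 binds taurocholate at a single site with moderate affinity. DsbA2 shows no detectable binding under these conditions, although calorimetry would miss weak binding or binding with almost no enthalpy change. Take DsbA1 into co-crystallization, using about 1–2 mM taurocholate, in excess over protein, to keep the site well above 90% occupied.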